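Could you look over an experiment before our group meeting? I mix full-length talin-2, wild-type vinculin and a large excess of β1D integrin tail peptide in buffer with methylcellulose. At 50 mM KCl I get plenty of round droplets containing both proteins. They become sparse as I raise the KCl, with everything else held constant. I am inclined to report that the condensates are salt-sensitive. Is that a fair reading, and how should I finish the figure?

Yes, that reading is fair, and you can finish with the proteins you have.

Vinculin's own closure becomes the obstacle when it is the only thing available to open talin. Getting droplets then takes N773A/E775A combined with K944Q/R945Q/K1061Q, to break both head–tail contacts. Your excess β1D peptide already opens and condenses talin-2, and such droplets take up ordinary vinculin, as you have seen. You have no reason to reclone.

Here is my plan for the figure.

1. Repeat the KCl series with independent mixtures, keeping protein, peptide, pH and crowder fixed.
2. Calculate the final salt in each well, including the contributions from protein and peptide stocks.
3. Collect stacks of equal size after one hour at room temperature, staggering the mixing so that ages match.
4. Plot total droplet volume against salt, because fusion makes droplet counts misleading.
5. Include a low-salt sample lacking peptide, which should remain clear.

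Describe the result as salt sensitivity of peptide-induced talin condensates in this buffer. The series alone will not identify which interaction the salt weakens.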